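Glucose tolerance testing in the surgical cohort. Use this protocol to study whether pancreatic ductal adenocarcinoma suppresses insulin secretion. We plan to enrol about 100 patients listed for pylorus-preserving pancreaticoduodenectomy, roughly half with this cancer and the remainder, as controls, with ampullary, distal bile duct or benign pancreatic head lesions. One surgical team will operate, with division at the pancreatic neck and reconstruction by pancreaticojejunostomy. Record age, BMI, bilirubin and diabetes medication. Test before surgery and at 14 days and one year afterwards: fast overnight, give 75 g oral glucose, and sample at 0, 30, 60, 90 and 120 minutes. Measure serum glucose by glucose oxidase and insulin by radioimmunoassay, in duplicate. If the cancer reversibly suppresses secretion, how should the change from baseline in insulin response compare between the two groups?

Oral glucose stimulates insulin release both directly and through gut hormones, so the response depends on how much islet tissue is present, how well it works and how quickly glucose reaches the intestine. Pancreaticoduodenectomy removes the tumour, but it also removes roughly a third to a half of the pancreas and reroutes the upper gut. Insulin output may therefore fall even when a suppressive influence has been lifted.

Could the operation itself obscure the comparison? To do so, it would have to affect the groups substantially differently. Here both have the same team, the same line of division and the same reconstruction, so the controls provide a reasonable estimate of what surgery alone does. Comparing each patient with their own baseline also allows for stable differences between individuals.

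For each test, calculate the insulinogenic index, which is the rise in insulin over the first 30 minutes divided by the rise in glucose, and the ratio of the insulin and glucose areas under the curve. Express postoperative values as proportions of baseline and compare these between groups, adjusting for age, BMI, bilirubin and diabetes medication.

If the cancer reversibly suppresses secretion, the cancer group should show the more favourable change. Controls should lose some insulin response, whereas cancer patients should lose less, hold steady or improve. As a rough illustration, if surgery leaves 60% of secretory capacity, controls will fall to 60% of baseline. Patients whose tumours had held secretion to two thirds of capacity will, on full recovery, reach about 90% of their own baseline.

A difference at 14 days would suggest rapid relief of suppression, and its persistence at one year in patients free of recurrence would indicate lasting recovery. The predicted result is a higher postoperative-to-baseline ratio in the cancer group, whether or not insulin output rises in absolute terms.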